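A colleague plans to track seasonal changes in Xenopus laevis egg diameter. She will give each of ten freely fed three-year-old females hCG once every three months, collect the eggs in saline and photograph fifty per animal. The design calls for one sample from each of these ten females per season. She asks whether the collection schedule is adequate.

It is adequate. When eggs are scarce or a colony must shrink, a second hCG dose after seven days is useful, since it nearly doubles each female's output per cycle. Here, all ten animals are needed as subjects, and a single clutch easily supplies the fifty eggs measured each season. Another clutch would go unused while costing each frog a further procedure and a higher, if short-lived, corticosterone peak. She should proceed as written, with one induction and then three months of rest.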